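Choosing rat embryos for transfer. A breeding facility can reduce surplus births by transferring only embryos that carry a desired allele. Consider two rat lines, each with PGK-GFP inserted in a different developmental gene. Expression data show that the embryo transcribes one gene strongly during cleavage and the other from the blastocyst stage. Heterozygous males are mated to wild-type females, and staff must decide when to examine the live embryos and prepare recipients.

The examination should be scheduled separately for each insertion. It is tempting to let the shared promoter dictate a single date, but PGK reporters can become visible when their host genes begin strong zygotic transcription. In mice, this means about the 8-cell stage at Pou5f1 and only the blastocyst stage at Sox2. The evidence is qualitative and the mechanism untested, so its extension to rats is a hypothesis to check.

Use the rat expression data, excluding maternal transcripts, to assign provisional onsets. The visible fraction is then p = t × d, where transmission t is 0.5 and carrier detectability d rises from near zero to near one around onset. About half the morulae should glow in the first line and almost none in the second, although both contain the same proportion of carriers.

Before preparing recipients, image individual embryos at successive stages alongside noncarriers and genotype them. Choose the earliest stage giving clean separation in each line, and synchronise recipients accordingly. Keep the reporter paternal, since carrier mothers may load eggs with fluorescent protein regardless of embryo genotype.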